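# Unmixing quenched probes in no-wash imaging

When you image a topical quenched probe without washing, you might expect activation to change only its brightness. However, the quenched Cy5 probe GB119 emits a shifted spectrum once activated on tumor, compared with intact probe in a tube or freshly applied to skin. The evidence is a single unquantified example.

Cathepsins bind and activate GB119, but whether this causes the shift isn't established. Solvent, concentration, nonspecific binding or tissue absorption could also explain it, in which case intact probe inside tissue could be counted as activated.

The shift is known from mouse flank tumor imaged on a Maestro system. It isn't established for other probes, tissues or imagers, so check your own setup.

Start by unmixing intact probe as its own component, using the references below. This distinguishes tumor from normal tissue in excised mouse brain, although an advantage over single-spectrum unmixing, or over tube-only or purified-enzyme references, isn't established.

1. Record untreated tissue and the imaging stage. For GB119, excite at 575–605 nm, use a 645 nm emission filter and acquire 630–850 nm in 10 nm steps.
2. Apply 2–3 µl drops of 10 µM probe. Take the intact reference from skin immediately after application, together with probe in a tube.
3. Take the activated reference from tumor at peak activation, around 30 minutes. Subtract autofluorescence from both references.
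4. Unmix intact probe, activated probe, tissue and stage, and quantify only the activated component.
5. Treat a separate tumor site with probe plus a 100-fold excess of the cathepsin inhibitor GB111-NH2.

If the method is working, activated signal rises on tumor, stays low on normal tissue and is suppressed by inhibitor. This inhibitor dose lowers the signal before washing and cuts the final, washed reading by about three quarters. Compare sites at the same stage, because washing itself removes a little over half the activated signal from live flank tumors, whereas signal in brain slices stays stable.

Inhibition shows that the signal depends on the enzyme, but not that the shift does. Don't use inhibited tumor as your intact reference, because it may still contain activated probe.

A single Cy5 channel remains right for gels and washed, fixed sections, where free probe has been removed. For no-wash imaging, unmix your tumor, normal and inhibitor sites with and without the intact component. If the extra component changes little, use the usual single dye spectrum with baseline subtraction and an inhibitor control. Otherwise, keep both components and the inhibitor control.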